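EdU labelling is meant to reveal which cells have copied their DNA. Supplied to zebrafish after a day of drug damage, however, it can miss the divisions that replace sensory hair cells, probably because replication occurred during the exposure. In general, observing after a burst of activity can make that activity seem absent.

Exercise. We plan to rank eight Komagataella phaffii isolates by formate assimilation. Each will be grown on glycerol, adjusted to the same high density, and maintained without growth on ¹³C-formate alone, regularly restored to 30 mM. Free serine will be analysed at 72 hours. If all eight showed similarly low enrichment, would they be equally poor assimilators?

Solution. The ranking depends on one late observation, by which time early differences may have disappeared. Assimilation corresponds to the burst of replication, and the harvest to the belated EdU. Good assimilators could have lost their label and be discarded with the poor ones. Unlike the fish, the yeast have tracer from the start, so it is the harvest that must move.

With formate as sole fuel, serine enrichment falls by 72 hours despite refeeding, probably because the cells starve and unlabelled biomass carbon enters the pool. Compare the isolates at about 24 hours, adding a 2-hour sample. Measure each isolate's formate consumption at every top-up, and advance the common harvest if any drops sharply.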